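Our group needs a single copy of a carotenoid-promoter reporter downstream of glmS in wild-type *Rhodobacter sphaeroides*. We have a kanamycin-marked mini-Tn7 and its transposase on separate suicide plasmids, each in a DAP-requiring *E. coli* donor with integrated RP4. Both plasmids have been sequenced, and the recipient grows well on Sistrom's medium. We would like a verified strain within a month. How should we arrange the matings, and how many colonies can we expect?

A colony arises only when one recipient acquires both plasmids and makes enough transposase before they are lost. Thus, expected colonies = integration frequency × recipients plated. In wild-type *R. sphaeroides*, mixing just the two donors and recipient can leave that product below one, giving empty plates with sound constructs.

Two changes raise it. An RP4 helper strain improves recovery even though the donors already encode transfer functions, for unknown reasons. Making transposase in the recipient beforehand helps substantially, probably because transient expression is limiting. With your deadline, start both routes now.

1. Obtain a DAP-requiring helper strain carrying pEVS104, and include it in the first mating.
2. Wash cultures and adjust them to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and mate at 30°C. Set up several spots, trying four hours and overnight. These conditions come from *Novosphingobium* and are only starting points.
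4. Resuspend in 1 mL. Plate dilutions and the concentrated remainder on Sistrom's medium with kanamycin and no DAP. Count recipients on plates lacking both.
5. Divide resistant CFU by total recipient CFU to obtain the frequency. Until then, expect few colonies.
6. In parallel, introduce a spectinomycin-marked pBBR1 plasmid constitutively expressing tnsABCD. Grow this recipient with 25 µg/mL spectinomycin, then mate in the transposon.
7. Cure those integrants by growing them without selection for 24 hours and patching for spectinomycin sensitivity. Expect roughly a third to lose the plasmid, so twenty patches should suffice.
8. Confirm the junction by PCR, measure reporter expression, and compare growth with the parent, since integrants may grow slightly worse in minimal medium.

The evidence for both changes is limited. A parallel mating without either will show what they contribute in your hands.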